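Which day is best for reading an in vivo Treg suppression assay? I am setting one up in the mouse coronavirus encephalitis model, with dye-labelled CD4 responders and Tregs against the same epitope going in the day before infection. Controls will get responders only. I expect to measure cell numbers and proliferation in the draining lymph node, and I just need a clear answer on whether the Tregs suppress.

Use three consecutive days and three tissues, because the node's answer changes with the day you ask. Relative to controls, Treg recipients have more responders there on day 3, fewer on day 4 and more on day 5. The dye misleads early too: it is more diluted on day 3, before division is inhibited on days 4 and 5. Meanwhile, spleen and brain counts are down the whole time. The Tregs probably keep divided cells from leaving the node.

Set up both groups for each of those days. From every mouse, collect draining node, spleen and brain, and calculate total responders by multiplying the live cell count by the fraction of live cells in your responder gate. Give the Tregs a separate congenic marker so they cannot pass for responders that have lost their dye. Read division in node and spleen, and expect little in the brain before day 5.

Then interpret the tissues together. Treat a node surplus with a deficit elsewhere as pointing to retention, and call suppression on days when node and spleen both hold fewer, less-divided responders.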